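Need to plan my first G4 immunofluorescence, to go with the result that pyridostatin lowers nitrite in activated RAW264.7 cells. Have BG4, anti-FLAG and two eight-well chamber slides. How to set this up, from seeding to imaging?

Use the first slide to establish the staining and the second for the comparison. You'll also need a fluorescent secondary against your anti-FLAG host, Fc block, RNase A, DNase I and DAPI. Rabbit anti-FLAG is preferable on these mouse cells.

Seed about 20,000 cells per well in 300 µl and leave them overnight. On slide one, use resting cells to test BG4 at 1:100, 1:300 and 1:900, each with vehicle or pyridostatin (10 µM, 24 hours), leaving two wells for no-BG4 and DNase controls. On slide two, use your nitrite dose and timing: resting cells with and without drug in duplicate, one well each of activated cells with and without drug, and the same two controls.

Make the resting pair your main comparison. LPS given with or before pyridostatin can prevent the BG4 rise in macrophages, so an active drug can look inactive. Your activated pair will show whether that happens in RAW cells. If you need a rise in activated cells, try giving drug or vehicle four hours before the stimulus, and measure nitrite on that schedule too.

Fix in 4% PFA for 10 minutes and permeabilise in 0.5% Triton for 10. Treat with RNase A (100 µg/ml) for an hour at 37 °C, and give the DNase well about 100 U/ml in its own buffer. Block for an hour in 3% BSA with anti-CD16/32, since RAW cells are rich in Fc receptors. Apply BG4, anti-FLAG (1:800) and a far-red secondary (1:500) for an hour each at 37 °C, with three five-minute washes in PBS with 0.1% Tween after each. Pipette down the corners and never let the wells dry. Add DAPI and mount in antifade.

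Take z-stacks at 60x or 63x oil, ideally on a confocal, though widefield with deconvolution works. Choose fields by DAPI, keep settings fixed, and measure foci and intensity in 100 to 200 nuclei per condition. Carry forward the dilution that gives crisp foci over the least background. If all are hazy, try fixing in 3:1 methanol and acetic acid.

Record integrated DAPI too, because activation and pyridostatin both alter the cell cycle, which itself changes BG4 signal. For a figure, you'll want three independent runs, and coverslips in a 24-well plate will do for the repeats.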